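About a hundred bases is all that a typical quantitative PCR target covers on the papillomavirus circle. When the virus integrates into a chromosome, the circle breaks, and a break within that target lowers the signal. A break elsewhere changes nothing, and the virus is reported as unintegrated.

The general difficulty is that one event comes in several forms, while the test responds to only some. Its tally then describes the test as much as the sample.

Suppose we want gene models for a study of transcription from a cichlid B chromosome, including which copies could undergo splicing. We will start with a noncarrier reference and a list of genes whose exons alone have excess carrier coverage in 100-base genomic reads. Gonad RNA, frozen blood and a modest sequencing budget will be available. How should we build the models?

Extra genes also come in several forms, and any detector that demands a close match will omit some of their parts. The reference acts as our PCR target, setting what can be noticed. Divergent introns are like the breaks outside it, real but unreported. If we drew models from coverage, we could write complete genes as intronless and wrongly exclude them from the splicing analysis.

The list therefore does not establish that any gene is a retrocopy. Spend the budget on long genomic reads from carrier and noncarrier blood. Use a genomic aligner to find complete duplicates, marked by raised depth throughout and introns dense with variants. Greater length alone is insufficient here, because standard long-read settings can miss true retrocopies. Run GMAP or another splice-aware aligner separately on candidate reads, including clipped and unmapped ones. Draw an intronless model only when genomic reads connect the exons directly, and mark genes with neither kind of evidence as unresolved.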